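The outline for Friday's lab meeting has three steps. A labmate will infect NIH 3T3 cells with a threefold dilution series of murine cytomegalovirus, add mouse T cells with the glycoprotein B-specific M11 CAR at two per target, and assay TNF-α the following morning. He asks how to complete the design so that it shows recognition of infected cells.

Free virions make mouse M11 cells secrete TNF-α in vitro, so a rising curve won't identify infected cells as the stimulus. Add wells with no 3T3 cells, exposing 50,000 T cells to medium or purified virus at multiplicities of 0.5–8 for 24 hours, and compare M11 with irrelevant-CAR and non-transduced cells. Describe the coculture signal as triggered by infected cells, virus or both. To show recognition, stain the infected 3T3 cells for surface glycoprotein B and measure their specific lysis, then make the claim if both are positive.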